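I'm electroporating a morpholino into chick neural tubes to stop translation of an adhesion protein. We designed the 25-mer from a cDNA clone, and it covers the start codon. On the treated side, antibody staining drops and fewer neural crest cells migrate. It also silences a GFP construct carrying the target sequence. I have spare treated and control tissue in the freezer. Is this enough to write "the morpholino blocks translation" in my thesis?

**Best answer:** Not yet. Faulty splicing also lowers protein, and an intronless GFP construct cannot reveal it.

Align your target to the chicken genome. If it straddles two exons, it may cause retention of the intron between them, even with only about 12 consecutive bases pairing to the pre-mRNA. Evidence for that is thin, so test your own case. If it sits inside an internal exon, that exon may be skipped, start codon and all.

Then run RT-PCR on tissue given your phenotyping dose. Put primers in the exons flanking the junction, or on either side of the targeted internal exon. Retention adds the intron's length, while skipping subtracts the exon's. Add an intronic primer if the intron is long.

Believe a larger band only if it survives DNase, requires reverse transcriptase and is enriched over controls. Sequence abnormal products and look for premature stops. Quantify the normal product against a reference transcript, since nonsense-mediated decay can hide aberrant RNA. Finally, confirm the migration defect with a non-overlapping morpholino and check splicing of close paralogues.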